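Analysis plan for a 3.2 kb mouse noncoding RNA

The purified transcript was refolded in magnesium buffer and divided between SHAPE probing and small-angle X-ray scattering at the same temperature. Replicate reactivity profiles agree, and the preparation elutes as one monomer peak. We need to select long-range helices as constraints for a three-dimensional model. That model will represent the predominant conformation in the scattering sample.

The standard approach is to fold with SHAPE restraints and favor helices with unreactive strands, and its weakness is that it can hide pairings that are transient or need proteins. When the aim is to find functional contacts, that weakness calls for extra candidates from an unrestrained fold, reactive strands included. Our target, however, is the predominant conformation of the very preparation we probed. SHAPE reports on that state, so we will use the standard approach.

1. We will fold the complete transcript with SHAPE restraints, using a slope of 2.6 and an intercept of −0.8 kcal/mol, with no cap on pairing distance.
2. We will sample suboptimal structures and rank long-range helices by pairing probability.
3. We will use highly probable helices whose strands have low reactivity as constraints, leaving ambiguous regions flexible.
4. We will compare the resulting models with the scattering curve, noting that standard folding omits pseudoknots.

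Helices predicted only without SHAPE will not be added. Conclusions will apply to the refolded RNA in this buffer.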